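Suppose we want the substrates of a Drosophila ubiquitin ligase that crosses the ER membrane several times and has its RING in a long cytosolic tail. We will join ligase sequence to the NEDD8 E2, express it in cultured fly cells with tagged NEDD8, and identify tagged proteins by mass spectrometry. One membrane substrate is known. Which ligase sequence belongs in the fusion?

Most people would remove just the RING, preserving location and contacts. But a signal requires both binding and NEDD8 transfer, and preserving contacts cannot guarantee transfer. With mammalian AMFR, the RING deletion is expressed yet labels poorly, for unknown reasons, while short cytosolic CUE-containing fusions tag even a membrane-anchored substrate. That ranking isn't established for your fly ligase, so activity must be measured. Build short, RING-free cytosolic fusions beside the long one, compare them by blot, and screen those that both increase total NEDD8 conjugates and modify your known substrate.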